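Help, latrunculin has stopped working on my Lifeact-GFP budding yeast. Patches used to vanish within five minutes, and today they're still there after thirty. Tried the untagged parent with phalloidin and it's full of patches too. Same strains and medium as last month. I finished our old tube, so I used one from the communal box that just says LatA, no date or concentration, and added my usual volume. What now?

It's almost certainly the communal tube, which is probably too dilute or has degraded. Yeast typically need 100 to 200 µM LatA, and a stock made for mammalian cells can easily be ten times weaker than yours. Your phalloidin result rules out a Lifeact artefact.

Buy fresh LatA or borrow a documented stock. Make it 10 mM in dry DMSO (about 24 µL per 100 µg) and freeze dated aliquots at -20 °C, protected from light.

Run new stock, communal tube and matched DMSO on one culture, checking at five and fifteen minutes. If even fresh drug fails, check your dilution and make sure mounting isn't washing it out, since patches return within minutes.

If you only need patches gone today, 100 to 200 µM CK-666 should do it, though cables will remain.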